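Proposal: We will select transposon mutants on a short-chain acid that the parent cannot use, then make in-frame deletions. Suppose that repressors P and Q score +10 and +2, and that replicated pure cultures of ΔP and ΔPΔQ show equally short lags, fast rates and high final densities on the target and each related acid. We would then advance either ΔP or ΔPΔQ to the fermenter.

Review: Polar effects on downstream genes would be most readers' concern, but in-frame deletions are designed to avoid those.

The leading candidate does come from a pool in which most members cannot multiply, where enormous enrichment can conceal very poor growth. A modestly scoring second repressor can then prove necessary, probably because it controls other steps in the pathway.

To be misled in that way, however, one must be using enrichment as a substitute for growth. Here the decision would rest on growth itself, measured for each strain separately. Removing Q would have had its chance to help, on related acids too, and added nothing.

Advance ΔP. When a single deletion equals the double in lag, rate and final density, the single is the one to keep. Leave Q intact and proceed with the ordinary fermenter trials.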